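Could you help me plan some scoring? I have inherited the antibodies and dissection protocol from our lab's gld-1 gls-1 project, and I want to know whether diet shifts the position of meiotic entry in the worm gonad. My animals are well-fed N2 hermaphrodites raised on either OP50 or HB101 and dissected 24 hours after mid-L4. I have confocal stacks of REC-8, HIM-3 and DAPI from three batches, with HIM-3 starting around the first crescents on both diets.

You can use the ordinary REC-8 and HIM-3 boundary. The double mutant from the earlier project needs different treatment because, with those two RNA regulators gone, HIM-3 can be undetectable in cells that have started meiosis. Entry there is scored with phospho-SUN-1, REC-8 and nuclear shape. Your N2 animals have both regulators and show HIM-3 at the crescents on either food, so your existing stacks are sufficient.

1. Code the files so that you cannot see the diet, and exclude broken or poorly stained arms.
2. Starting at the distal tip, count cell rows until nucleoplasmic REC-8 weakens sharply and chromosomal HIM-3 takes over. Disregard the REC-8 that remains on chromosomes.
3. Use the crescents in DAPI to confirm the position, and apply one fixed rule to rows containing both kinds of nuclei.
4. Record the entry row for one arm per animal, then compare diets within each batch.

Report the distances with their spread, the number of animals and the markers that defined the boundary.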